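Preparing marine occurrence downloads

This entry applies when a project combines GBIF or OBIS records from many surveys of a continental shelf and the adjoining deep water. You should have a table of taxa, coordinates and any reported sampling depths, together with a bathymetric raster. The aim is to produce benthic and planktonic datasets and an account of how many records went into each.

A hasty report calls about half the depth-bearing records wrong because they lie beneath their pixel, although many may be valid.

1. Exclude records exceeding 500 m on that contour's shallow side. This catches gross mismatches, typically well below 1%.
2. Flag and withhold records beneath their pixel. Deletion mainly strips shelf data, and survivors may be just 5% benthic.
3. Report each count separately, because the checks answer different questions.
4. Measure both on a random sample before budgeting, because labs' results disagree.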